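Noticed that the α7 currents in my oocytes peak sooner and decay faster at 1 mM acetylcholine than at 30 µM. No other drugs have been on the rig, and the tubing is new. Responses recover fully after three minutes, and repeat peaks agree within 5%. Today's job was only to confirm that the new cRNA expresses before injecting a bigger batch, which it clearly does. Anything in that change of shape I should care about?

No, that's normal α7 behaviour. At 1 mM acetylcholine, the receptors activate and desensitize faster than at 30 µM, often before solution exchange around the oocyte is complete, so the peak comes earlier and decays sooner. Full recovery and repeats within 5% are just what you want, so go ahead and inject the bigger batch.

Keep the same cRNA dose and three-minute washes, and store the remaining RNA in single-use aliquots at −80 °C. If you later run concentration-response curves, measure net charge as well as peak, because α7 peaks tend to underestimate agonist potency.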